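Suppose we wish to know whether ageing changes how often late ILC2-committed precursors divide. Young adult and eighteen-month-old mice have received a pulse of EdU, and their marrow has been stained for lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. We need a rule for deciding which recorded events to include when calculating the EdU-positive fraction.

Each marker switches at its own point in development.

1. IL17RB appears, PD-1 disappears, and then ST2 appears. Late precursors are thus IL17RB⁺ PD-1⁻ ST2⁻.
2. IL18Rα survives commitment, disappearing only after ST2 arrives. They must therefore retain it.
3. α4β7 drops as IL17RB appears. Requiring it would measure division in a leftover subset.

It follows that the denominator is all Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ events, with α4β7 unrestricted, and the numerator is those containing EdU. This ordering has limited support, so recheck marker overlays and culture output in aged mice.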